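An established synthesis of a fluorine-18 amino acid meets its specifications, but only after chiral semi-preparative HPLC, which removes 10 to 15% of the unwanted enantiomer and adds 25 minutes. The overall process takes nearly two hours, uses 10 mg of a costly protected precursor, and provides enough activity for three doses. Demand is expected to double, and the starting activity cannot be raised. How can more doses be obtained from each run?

The best first move is to stop the unwanted enantiomer forming, then replace the chiral HPLC with cartridges. Saving 25 minutes gives 17% more activity, and keeping the lost isomer as product gives another 11 to 18%. Together that makes about four doses, so six will also need better yield or more economical dosing.

The likeliest cause is racemization by base during hot fluorination. Run chiral analysis on the precursor, the labeled intermediate and the deprotected product to locate it. If deprotection is responsible, shorten it or use acid where the protecting groups allow. An impure precursor needs repurifying or replacing.

If it arises during labeling, look at the protecting groups first, since a milder eluent alone is unlikely to let you drop the HPLC. N-Boc esters racemize readily, especially methyl esters. Prefer N-trityl with a tert-butyl ester, which probably shields the alpha proton and leaves it less acidic. The benefit may vary with the amino acid, so check a small batch by chiral HPLC before committing.

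If you must keep the precursor, replace carbonate with about 5 to 10 µmol of tetraethylammonium bicarbonate, and check that elution stays efficient. Even neutral tosylate eluents carry base off a carbonate QMA, and bicarbonate conditioning can add to it. Try 10 to 20 °C cooler, sampling at 3, 5 and 10 minutes. For an aliphatic sulfonate, tert-amyl alcohol with a little acetonitrile can also suppress elimination.

Screen these conditions on aliquots of one fluoride batch to conserve precursor. Less base often lets you use 5 mg, which also eases cartridge purification, but keep 10 mg if the yield falls, since doses are the priority.

Next, measure activity at each step, including waste, reactor and filter, and fix the largest loss. You need roughly another 50%, for example by raising conversion from 40 to 55% and trimming 15 minutes from drying and transfers. Before dropping HPLC, show that the cartridges meet chemical, radiochemical and enantiomeric specifications at full activity, and revalidate. If chemical impurities persist, a short achiral separation may still save time.

Look at scheduling as well. With injections an hour apart, the sixth patient needs nearly seven times the first patient's share of the batch, so a second scanner or shorter slots may gain more than the chemistry.

Meanwhile, keep the validated process with a second run on busy days.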